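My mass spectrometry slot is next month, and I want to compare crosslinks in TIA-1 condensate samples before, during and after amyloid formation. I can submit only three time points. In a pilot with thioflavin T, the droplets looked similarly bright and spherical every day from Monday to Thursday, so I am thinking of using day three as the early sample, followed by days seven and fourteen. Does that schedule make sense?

Your day-three sample might already be full of fibrils. Steady brightness and a spherical outline are compatible with amyloid formation, so all three submissions could end up describing the final state.

Build the schedule from a plate-reader pilot. Use your crosslinking buffer with 10 µM thioflavin T, seal the wells, and match the temperature and shaking you will use later. Collect whole-sample fluorescence four times an hour from the instant of mixing until it levels off. Remove the dye-only background, then rescale so that fresh condensates equal zero and the plateau equals one. The time at 0.5 is your half-time. If there are two rises, give each its own.

Take the early sample just after condensation, the middle one at the half-time, and the late one on the plateau. The middle sample represents half the signal change, which may differ from half the protein converted.

Confirm the timing with another preparation. Finally, use negative-stain electron microscopy to verify that unbranched fibrils appear between the early and late points, including in dye-free material like that you will submit.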